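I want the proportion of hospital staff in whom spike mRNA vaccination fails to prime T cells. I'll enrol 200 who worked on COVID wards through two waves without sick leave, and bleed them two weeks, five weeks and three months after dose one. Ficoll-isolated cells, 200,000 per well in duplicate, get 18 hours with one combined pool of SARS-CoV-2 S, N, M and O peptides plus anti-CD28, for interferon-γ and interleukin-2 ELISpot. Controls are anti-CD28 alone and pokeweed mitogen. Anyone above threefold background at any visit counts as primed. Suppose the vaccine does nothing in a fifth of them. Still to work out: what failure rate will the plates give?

The plates will give a failure rate below the true 20%, plausibly around 10%, and this design can't tell me how far below it falls.

The trouble is who else will pass as primed. Taking no sick leave doesn't mean escaping infection, and after two waves on COVID wards many of these staff will have had mild or silent infections. Others will carry cross-reactive T cells from seasonal coronaviruses. The vaccine encodes only spike, but my pool also contains N, M and O peptides, so memory against any of them produces spots in the same well. With no bleed before dose one, I can't see who was already positive, and neither anti-CD28 alone nor pokeweed mitogen reveals that.

The vaccine does nothing in 40 people. If, as a rough guess, 30 to 60% of them already exceed my threshold, only 16 to 28 will be scored as failures, giving 8 to 14%. Accepting a positive at any of three visits pushes the figure lower still, because borderline responses and new infections get several chances to count.

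I need to add a pre-vaccination bleed, run spike separately from the non-spike peptides, and define a response as a preset rise in spike-specific spots over each person's baseline. Non-spike wells and anti-N serology will help flag earlier or intervening infection. I'll estimate priming failure among those negative at baseline and report boosting in the others separately.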